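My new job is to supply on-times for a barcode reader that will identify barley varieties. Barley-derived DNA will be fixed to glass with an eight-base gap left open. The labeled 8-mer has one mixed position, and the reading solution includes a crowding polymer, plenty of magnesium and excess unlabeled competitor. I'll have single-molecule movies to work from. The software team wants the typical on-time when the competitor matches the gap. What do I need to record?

I'm tempted to time the probe alone and say that competitor just spaces the flashes further apart. But with this gap size and this kind of buffer, a matching competitor can cut the measured on-time markedly, and it needs no designed toehold. I could be handing over a number that is too large. The evidence is thin and labs don't all see the same thing, so I need to test our barley constructs.

I'll start with no competitor, then run matched and single-mismatch titrations in the reading solution, passing through the concentration the reader will use. At every point I want on-times, event frequency and total localizations. Totals alone won't do, because fewer flashes and briefer flashes both reduce them.

If a distribution takes two exponentials, I'll average the time constants, weighting each by its fraction of events. Shorter exposures will check for missed flashes, and a last competitor-free movie will check for lost sites.

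If on-times hold steady, the probe-only number can stand. If they drop, the team gets the one measured at the reader's competitor concentration.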